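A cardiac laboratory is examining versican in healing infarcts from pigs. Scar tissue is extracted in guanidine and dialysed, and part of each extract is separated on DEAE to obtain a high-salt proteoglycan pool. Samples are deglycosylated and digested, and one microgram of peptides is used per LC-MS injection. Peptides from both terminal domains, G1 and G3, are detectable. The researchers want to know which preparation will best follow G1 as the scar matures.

The usual choice is the enriched pool, but this assumes that G1 stays joined to the glycosaminoglycans that bind the resin. Proteolysis breaks that connection.

Suppose the extract contains N copies of a peptide in protein mass M. A fixed injection gives signal proportional to N/M. If the pool recovers a fraction f of those copies and a fraction p of all protein, its signal is proportional to fN/(pM). With comparable instrument response, it follows that

pool signal / extract signal ≈ f/p.

Enrichment thus requires f to exceed p. Imagine that p is 0.12 and extensive cleavage leaves f at 0.04 for G1. Its signal falls to a third. If G3 more often retains chains, with f at 0.36, its signal triples. Adding the domains together obscures both changes.

In aneurysmal aorta, where proteoglycans collectively gain just threefold or thereabouts, expect G1's ratio to lie below one. For pig scar the balance is uncertain, so measure each domain's ratio in paired samples at several healing stages. Follow total extractable G1 in the unfractionated material.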